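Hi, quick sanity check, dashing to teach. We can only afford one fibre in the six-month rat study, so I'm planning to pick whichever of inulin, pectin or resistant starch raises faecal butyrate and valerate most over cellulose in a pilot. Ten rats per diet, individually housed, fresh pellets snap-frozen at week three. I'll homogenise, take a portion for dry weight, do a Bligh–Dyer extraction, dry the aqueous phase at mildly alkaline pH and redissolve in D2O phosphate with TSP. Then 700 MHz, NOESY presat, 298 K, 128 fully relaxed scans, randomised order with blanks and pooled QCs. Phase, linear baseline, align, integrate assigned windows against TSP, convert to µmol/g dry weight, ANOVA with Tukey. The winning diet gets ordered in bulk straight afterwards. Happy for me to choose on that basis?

Your ranking depends on recovering the same share of each acid from every diet, so let's follow them from pellet to tube. Snap-freezing stops fermentation, and alkaline drying keeps the acids as involatile salts. TSP can bind protein, but extraction removes most of that, while full relaxation takes care of unequal saturation.

The chloroform is less innocent. It removes lipids, but it also takes up protonated butyric acid and, more readily, valeric acid. Their pKa is about 4.8 in water and rises in aqueous methanol. Near neutrality we would lose little, but fermentable fibres can bring faecal pH down to roughly 5.5 or 6, and we only make the sample alkaline after separating the phases. The most strongly acidifying diet could therefore lose the most product into the discarded layer. TSP arrives too late to reveal that, and pooled QCs could look perfectly consistent.

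Then we have to ask what else falls inside the integration windows. Even at 700 MHz, the butyrate and valerate methyl signals crowd together near 0.9 ppm, alongside branched acids and broad signals from bile acids or residual macromolecules. Valerate's signal near 1.3 ppm sits beside lactate, which can itself rise with fermentable fibre. A linear baseline cannot remove these contributions, and alignment cannot separate them. Abundant butyrate may tolerate this reasonably well, but the much smaller valerate integral could largely reflect its neighbours. Both errors can vary with diet, so ANOVA could report them as real differences.

I am fairly confident that these biases could reorder closely matched fibres, although a large butyrate lead would probably survive. We should make two changes before choosing. First, we should replace Bligh–Dyer and drying with direct extraction into cold D2O phosphate, strong enough to hold pH near 7.4, removing protein through a prewashed ultrafilter before adding TSP. Second, we should fit the multiplets against authentic standards, allowing for neighbouring peaks and broad background, and base the bulk order on those concentrations.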